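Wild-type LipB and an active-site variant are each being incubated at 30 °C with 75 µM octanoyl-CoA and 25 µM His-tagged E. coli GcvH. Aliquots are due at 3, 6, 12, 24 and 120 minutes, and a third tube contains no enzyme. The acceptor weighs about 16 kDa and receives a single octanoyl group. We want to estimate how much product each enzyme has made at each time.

With one acceptor site, each aliquot holds two GcvH species, apo at concentration A and product at P, where A + P = 25 µM. Quenching directly in SDS loading buffer, to 1× final, fixes their ratio.

If migration depended only on mass, product would trail imperceptibly, since 126 / 16,000 is about 0.8%. That premise fails for small acidic proteins, which bind SDS poorly. On 12% SDS-PAGE, octanoyl-GcvH runs distinctly ahead of apo, with better separation than on a 12% native gel. This step is empirical, and its mechanism is unsettled, so verify it with an apo-plus-endpoint mixture and the no-enzyme control.

In the stain's linear range, the upper band therefore has intensity U = vaA and the lower has L = vbP, where v is the volume loaded and a and b are staining responses. LipB is excluded. Dividing within a lane cancels v:

P / (A + P) = L / (L + Ub/a).

For equal staining, P = 25 µM × L / (U + L). Determine b/a from known mixtures before trusting the numbers, and prefer HPLC for kinetic constants.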